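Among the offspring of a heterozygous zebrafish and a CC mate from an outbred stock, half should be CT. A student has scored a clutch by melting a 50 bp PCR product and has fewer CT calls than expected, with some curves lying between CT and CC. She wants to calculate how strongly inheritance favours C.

Estimating transmission requires recognising every heterozygote. If C forms a fraction p of the product, random strand pairing yields 2p(1-p) early-melting heteroduplexes. A primer mismatch on the T chromosome, even a 5' one, can raise p. Moving from 0.5 to 0.9 cuts heteroduplexes from 50% to 18%, so CT approaches CC, mimicking biased inheritance.

Because evidence for 5' effects is sparse, check directly. Repeat the intermediate samples, then sequence about 500 bp from intermediate, CT and CC fish using outside primers. If either primer site varies, replace the assay and rescore the clutch before estimating transmission.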